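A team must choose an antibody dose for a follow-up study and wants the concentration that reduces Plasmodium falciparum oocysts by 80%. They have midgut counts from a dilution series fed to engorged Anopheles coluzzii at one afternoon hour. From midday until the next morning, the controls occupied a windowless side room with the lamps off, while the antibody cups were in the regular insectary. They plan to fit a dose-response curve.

The usual approach fits 100 × (1 − treated/control) against dose, which wrongly assumes here that only antibody distinguishes the groups. Darkness around feeding can raise oocyst prevalence and intensity despite matched timing and similar meals.

Let M be the mean count under normal lighting, L the multiplier from darkness, and r the fraction of oocysts remaining at a given dose. Assuming the effects multiply, controls average M × L and treated mosquitoes average M × r. Apparent efficacy is therefore 100 × (1 − r/L). With L above one, the curve reaches 80% too early and the chosen dose is too low.

L cancels when lighting is shared. Repeat the series with every cup dark for three hours before feeding, under foil while feeding, and enclosed for about 18 hours afterwards, with controls and doses in each room. Fit negative binomial counts with random feed and cup effects, and solve for r = 0.2.

Do not borrow a value of L, since evidence is limited to one laboratory. Measuring it requires dark and lit cups in one incubator over several feeds.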